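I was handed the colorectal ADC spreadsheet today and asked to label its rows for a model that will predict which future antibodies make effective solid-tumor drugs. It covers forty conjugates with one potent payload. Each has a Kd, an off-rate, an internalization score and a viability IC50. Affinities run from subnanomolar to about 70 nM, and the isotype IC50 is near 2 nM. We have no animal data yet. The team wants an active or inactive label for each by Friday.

If I define active as beating isotype, I may teach the model to reject our best drugs. Using C/(C + Kd) at 2 nM, a 70 nM binder occupies only about 3% of its antigen when background killing takes over. It could still win in tumors through better penetration and slower clearance.

I'll mark such rows unresolved and nominate specific, internalizing binders across affinities for xenografts. Efficacy labels must wait for threefold dose reductions against isotype, six to seven weeks of regrowth monitoring, and at least three weeks of blood levels.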